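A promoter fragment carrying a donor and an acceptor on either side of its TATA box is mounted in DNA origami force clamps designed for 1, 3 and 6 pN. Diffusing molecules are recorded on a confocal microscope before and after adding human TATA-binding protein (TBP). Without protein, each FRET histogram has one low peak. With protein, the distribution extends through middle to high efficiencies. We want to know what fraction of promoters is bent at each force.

Start from what can produce a burst. Unbent DNA gives low FRET, and bent DNA gives higher FRET. A third population can arise only when protein and origami are together. The protein-free control lacks one of those ingredients, so it cannot reveal this source. Dual-channel burst selection need not remove it either.

To isolate it, remove the other ingredient. Measure the same labelled promoter as a free duplex, with and without TBP, matching buffer, concentrations and burst selection. This locates the true unbent and bent peaks. Because the duplex lacks tension as well as origami, also measure a clamp with its spring strand cut.

Density that is absent from the duplex but persists on origami across forces, including zero, and across sequences and proteins can be assigned to background. Protein-free histograms then need one Gaussian, while normalised histograms with protein follow

H(E) = A_unbent G_unbent(E) + A_bent G_bent(E) + m G_middle(E),

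where each G is a Gaussian of unit area. Dropping the last term can distort the main peaks, and letting m float can absorb real signal. So estimate m from histograms with well-separated outer peaks, and hold it fixed.

Only two terms describe assigned conformations, which gives

f = A_bent/(A_bent + A_unbent).

Their areas sum to 1 − m. Counting background as bent would therefore give

f_apparent = (1 − m)f + m = f + m(1 − f).

The error approaches m as bending becomes rare, flattening the force dependence.

Finally, inspect residuals in every condition and repeat the analysis over a plausible range of m. Report the component with its controls, without calling it a bending state. Its cause is unknown, so establish its position and size for your construct.

Position alone proves nothing, because real bent complexes can have middle efficiencies. If the population appears on the duplex or changes systematically with force or added factors, do not fix it. Investigate dye effects, a real intermediate or fast exchange.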